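Dear colleague,

Something can matter enormously and still seem irrelevant, if the system has another way of getting it.

Pharmacologists meet this when blocking sphingosine kinase 1, which makes a signalling lipid. In ordinary serum the inhibitor may work only at high, unselective doses, so a related enzyme gets the credit. Possibly the serum is delivering the very lipid that the cells can no longer make.

Neurophysiologists meet it when a nitric oxide donor excites isolated snail neurons but hardly affects those in intact ganglia. The tissue produces the messenger itself, and the donor works again once that production is stopped. Both experiments have a second supply to account for.

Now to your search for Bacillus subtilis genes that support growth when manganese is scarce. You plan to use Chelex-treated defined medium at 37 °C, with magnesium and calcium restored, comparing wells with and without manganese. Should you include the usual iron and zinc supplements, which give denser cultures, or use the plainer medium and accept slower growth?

Your supplement could do what the ganglion does and the serum possibly does, although by offering a different substance. In Staphylococcus aureus, 1 µM iron rescues a mutant that copes poorly with little manganese, probably because some enzymes can use either. That evidence covers one gene, so in Bacillus it is only a suspicion, but the cost would be hits you never saw.

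Take the plainer medium. Preculture and screen without manganese, iron or zinc, and add each back separately, starting at 1 µM. If wild type barely grows, find the smallest supplement that gives measurable growth and check that a known sensitive mutant still lags. Keep manganese-rescued candidates even when iron rescues them too. Finally, since this medium imposes several shortages, test whether losing the manganese importers worsens each defect, using the importer-deficient parent for comparison.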